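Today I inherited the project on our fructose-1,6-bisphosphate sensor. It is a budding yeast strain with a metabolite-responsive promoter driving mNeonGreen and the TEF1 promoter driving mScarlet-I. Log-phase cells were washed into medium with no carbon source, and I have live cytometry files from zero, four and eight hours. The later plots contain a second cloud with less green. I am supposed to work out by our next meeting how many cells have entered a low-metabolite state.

My reflex is to take green over red and count the low group, but that assumes both proteins stay equally visible in every cell. Without glucose, a fraction of yeast turn strongly acidic. The familiar pKa tables suggest that the colors would fade together, yet in yeast mNeonGreen is half dark near pH 5.4, whereas mScarlet-I reaches that point near 4.0. I could be counting acidic cells whose promoter is behaving just like the others.

No overall rescaling will rescue these files. I need a strain in which the sensor promoter drives mScarlet-I, with the TEF1 red cassette gone. Once it passes a known-stimulus test, I will repeat the starvation and divide red height by forward-scatter height for unbudded singlets.

Acidification is still my inference, so I will starve constitutive controls too, looking for split green and a single red/scatter peak. Adding pHluorin2 to the red-only strain will let me compare acidic and less acidic cells directly. Only a remaining red/scatter difference would suggest a metabolite effect, and even that might reflect growth.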